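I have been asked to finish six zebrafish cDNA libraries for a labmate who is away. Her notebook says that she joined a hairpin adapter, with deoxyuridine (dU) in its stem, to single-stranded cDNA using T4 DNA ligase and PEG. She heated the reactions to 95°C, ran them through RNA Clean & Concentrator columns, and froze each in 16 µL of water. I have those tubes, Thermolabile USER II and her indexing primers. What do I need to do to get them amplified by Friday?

The hairpins have to be opened, since closed ones amplify poorly, so I should think about what the enzyme will be working in. USER II does badly when it goes straight into a heat-inactivated T4 ligase and PEG reaction. There it opens only about a tenth of the ligated product, even though it cuts free adapter well in ligation buffer. If these tubes held crude ligations, I would purify them first.

But she has already put them through columns, and they are in water. The spent ligation mixture is gone, and another column before digestion would only cost me material. The dU is in the stem, where it cleaves best, so I can carry on as usual.

I will add 2 µL of 10× CutSmart buffer and 2 µL of USER II at 1 U/µL to each tube and incubate at 37°C for 15 minutes. Then I will do the normal cleanup before PCR to remove short adapter fragments, titrate the cycle number on a small aliquot, and amplify the rest.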